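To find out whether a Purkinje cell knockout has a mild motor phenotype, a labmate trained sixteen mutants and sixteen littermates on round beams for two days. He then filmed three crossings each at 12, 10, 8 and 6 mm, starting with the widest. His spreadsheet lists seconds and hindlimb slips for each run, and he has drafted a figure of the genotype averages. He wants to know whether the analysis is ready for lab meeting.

The spreadsheet needs one more column, recording how the mouse got across. Mildly impaired mice can sometimes crawl about as fast as controls walk. Hugging the beam might also leave fewer chances to slip, though that is an inference. Both of his averages could therefore look reassuring in mice that cannot walk the beam.

1. Confirm from the control footage that the beams ranged from easy to difficult, and that the belly and hindlimbs are visible. The training and filming schedule is sound.

2. Fix the definitions, then give coded videos to a blinded scorer. A walk has the belly raised and the paws stepping on top. A crawl has the belly dragging or the limbs clasping the sides. Any fall, jump or slip needing rescue is a failure.

3. Calculate walking success as walked trials divided by attempted trials, keeping failures in. This should be a main panel of the figure.

4. At each diameter, count the mice that walked at least two of three trials. Compare genotypes by Fisher's exact test at 0.05/4 = 0.0125. Keep all four beams, because the groups may separate only at 10 or 8 mm, or only at 6 mm.

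5. Take times and slips over the central 70 cm and plot them by style. Showing walks alone could remove the worst affected mice.

6. See whether body weight or weakness on a hanging wire accounts for any crawling.

7. Seek confirmation on a horizontal ladder, examining short steps, interlimb coordination and irregular timing. For timing, use CV2, the mean of 2|b − a|/(a + b) over consecutive step times a and b.

Findings vary between labs, and the masking evidence rests on a single line, so he should compare his own crawled and walked times within each diameter. Extra crawling with similar times would support a masked deficit. He should write "no impairment detected" only if style, failures, slips and times are all similar on challenging beams.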